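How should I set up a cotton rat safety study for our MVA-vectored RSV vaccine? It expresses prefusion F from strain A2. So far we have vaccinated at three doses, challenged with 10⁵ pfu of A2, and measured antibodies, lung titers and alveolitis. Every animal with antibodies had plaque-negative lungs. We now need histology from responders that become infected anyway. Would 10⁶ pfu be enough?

Keep 10⁵ pfu, switch to RSV B Wash 18537, and vaccinate at the edge of seroconversion. With potent vectors, nearly every responder resists matched lung infection, so tenfold more A2 tends merely to add background alveolitis. You need both changes, because stronger vaccination also cross-protects against B. Pilot two- to threefold dose steps, aiming for roughly three quarters seroconverting. The window for Ad26, 2×10⁵ to 6×10⁵ viral particles, rests on one vaccine and cannot be assumed for MVA, so confirm that your pilot yields seropositive animals with culturable lung virus.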